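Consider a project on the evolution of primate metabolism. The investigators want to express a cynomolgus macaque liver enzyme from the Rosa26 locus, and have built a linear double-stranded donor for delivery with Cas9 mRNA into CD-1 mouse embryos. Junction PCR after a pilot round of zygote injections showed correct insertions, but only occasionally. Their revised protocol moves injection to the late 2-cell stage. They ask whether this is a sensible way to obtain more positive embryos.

The revision is sound. Late injection becomes a poor default when the embryo itself is a macaque, since cynomolgus knock-in appears to decline once cleavage begins. Here only the inserted gene comes from a monkey. The cells repairing the break are mouse cells, and their usual advantage at two cells, around twofold, should apply.

The investigators should therefore inject each blastomere 45–48 hours after hCG. A suitable solution contains 50 ng/µl sgRNA, 100 ng/µl Cas9 mRNA and 100 ng/µl donor with homology arms near 800 bases. This timing combines well with temporary Polq knockdown, which reduces competing end joining and requires 100 ng/µl CasRx mRNA plus three or four guides at 50 ng/µl apiece.

Yield is expressed as insertion-positive blastocysts per embryo injected, with both junctions verified by sequencing. If knockdown is included, it should be confirmed by quantitative RT-PCR and weighed against control guides in at least three split collections, because its benefit depends on the locus. Its genomic safety is not well characterized.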